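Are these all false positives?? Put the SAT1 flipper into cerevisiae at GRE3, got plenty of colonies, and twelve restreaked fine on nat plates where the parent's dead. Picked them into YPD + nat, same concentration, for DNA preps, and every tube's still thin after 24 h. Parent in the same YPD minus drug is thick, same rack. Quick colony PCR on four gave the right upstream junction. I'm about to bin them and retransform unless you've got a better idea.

Don't bin them. Growth on restreaking and four correct junctions say that you very probably have real integrants. With the usual MAL2-driven SAT1 flipper still in, cerevisiae can grow well on nat plates yet poorly in nat broth.

The Candida MAL2 promoter is leaky in cerevisiae, so FLP can excise the cassette even on glucose. The culture probably keeps producing sensitive cells, though that explanation isn't certain.

Scrape cells from the nat plates and prep today. If you need more, spread 2 × 2 cm patches on the same nat agar and grow for one to two days. A short culture in plain YPD also works for junction PCR, but some cells may flip out, so use plates if you need most of them to retain the marker.

Too much drug or a dilution mistake in the broth is less likely. To check, grow two clones and the parent in fresh broth with 0, 25, 50 and 100 µg/mL nat, though a lower dose may not help. You can also plate singles from the drug-free clone cultures and patch onto nat, where many sensitive colonies would point to leaky excision. Poor growth even without drug would implicate the clones themselves, so check for petites on glycerol.

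Confirm the downstream junction and loss of GRE3, then freeze two or three clones straight from the nat plates in 15% glycerol. Revive them on nat agar too.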